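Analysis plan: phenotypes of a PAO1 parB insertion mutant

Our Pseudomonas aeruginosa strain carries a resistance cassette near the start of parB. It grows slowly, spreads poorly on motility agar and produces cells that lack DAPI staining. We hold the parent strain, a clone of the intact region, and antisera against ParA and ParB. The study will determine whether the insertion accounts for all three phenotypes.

The primary test will be restoration of the native locus. Added copies can leave even segregation defective while ParA and ParB look normal on blots, possibly because blots miss small errors in balance or timing.

1. We will integrate the intact region on a sacB suicide vector and keep the integrant as an intermediate.
2. After sucrose selection, PCR and sequencing must confirm loss of the vector, duplication and cassette.
3. Parent, mutant, integrant and revertant will be compared in one medium during exponential growth. Outcomes are doubling time, anucleate frequency, both protein levels and ParB foci, with separate swimming and swarming assays.
4. We will score at least 5,000 cells per strain, reporting zero counts with a 95% upper bound of 3/N.

Recovery in the revertant will map the defects to this region, without excluding effects on ParA or neighboring genes. A search for secondary mutations will follow only if the verified revertant remains defective. Evidence for integrant failure is limited to one allele and background, so we will measure any partial improvement.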